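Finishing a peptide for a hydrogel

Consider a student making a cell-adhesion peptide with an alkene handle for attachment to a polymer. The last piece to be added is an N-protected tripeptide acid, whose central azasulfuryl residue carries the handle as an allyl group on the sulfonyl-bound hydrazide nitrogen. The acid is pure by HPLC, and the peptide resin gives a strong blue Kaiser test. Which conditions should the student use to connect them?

Standard coupling will serve. Azasulfuryl tripeptides risk transferring only their N-terminal residue when the sulfonyl-bound hydrazide nitrogen still holds a hydrogen, and that is when temporary Fmoc protection is needed. The student's allyl group has replaced this hydrogen. Although allyl can be hard to remove from that site, it belongs in the finished molecule here.

Shake the resin with the acid, diisopropylcarbodiimide and HOBt, 1.25 equivalents apiece, in DMF at room temperature for 18 hours. Then wash it and verify the product by routine test cleavage and LC-MS.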